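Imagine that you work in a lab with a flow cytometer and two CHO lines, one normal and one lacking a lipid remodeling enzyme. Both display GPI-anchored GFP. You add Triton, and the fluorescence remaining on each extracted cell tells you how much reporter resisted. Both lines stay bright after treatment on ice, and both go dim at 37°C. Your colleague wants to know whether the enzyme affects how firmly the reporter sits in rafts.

Detergent resistance levels off at both ends of the temperature range. In the cold, even a feeble association can hold, and at body temperature even a strong one fails. Two lines can therefore agree at both ends and differ greatly in between, whether you read them on a blot or a cytometer.

Here is what you do. First, take only the normal line and extract it at, say, 12, 16, 20, 24 and 28°C. Twenty is a reasonable first guess, but it rests on little evidence, from a different readout. Look for the point where fluorescence has just begun to fall. Normal association is only just holding there, so anything weaker should let go. This choice matters more than anything else you will do.

Second, write down that temperature and an exposure time, such as ten minutes in 1% Triton, and don't change them after seeing the mutant.

Third, prepare equal numbers of washed cells from both lines for 4°C, your chosen temperature and 37°C. Give each tube a partner without detergent. Include untransfected cells for background, and cells expressing cytosolic GFP.

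Fourth, equilibrate the buffer, extract in a controlled block, and stagger the tubes so that each is read immediately after the same exposure.

Fifth, subtract background from the median signals and divide extracted by unextracted. Call that retained fraction f. Then f/(1 − f) is your counterpart of an insoluble/soluble ratio. Repeat with at least three independent cultures, and compare the lines at the middle temperature with Welch's t-test.

Finally, inspect your controls. Cytosolic GFP should wash out everywhere. Reporter that persists at 37°C suggests aggregation or cytoskeletal binding, which makes this assay unsuitable. Check membrane localization by microscopy, too. If the mutant loses extra signal only in the middle, its association is weaker, but you haven't learned why, and you haven't observed living rafts.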